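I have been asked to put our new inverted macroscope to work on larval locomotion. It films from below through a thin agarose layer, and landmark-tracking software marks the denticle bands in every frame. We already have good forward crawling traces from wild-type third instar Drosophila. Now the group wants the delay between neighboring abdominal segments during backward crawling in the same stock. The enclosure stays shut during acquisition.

Better tracking will not supply the behavior. Free larvae back up less than 1% of the time, usually for a wave or two, and a poke would wear off while I shut the enclosure. I need a stimulus that travels with the animal.

I will tie one filament of dental floss around the thorax and leave it there. That constriction induces bouts of 3–10 backward waves, with abdominal phase lags not detectably different from those of the isolated nervous system. The loop should sit ahead of the first abdominal denticle band and indent without cutting. Tightness and success rate are undocumented, so I will try a few animals first, trimming the ends so they do not confuse the tracker.

After 30 seconds of settling, I will record for 1–2 minutes and keep straight runs of at least three waves. Regressing each segment's delay relative to A7 against segment number should give roughly a tenth of a cycle per segment. I will label this constriction-induced crawling, since spontaneous reversals may differ in speed.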